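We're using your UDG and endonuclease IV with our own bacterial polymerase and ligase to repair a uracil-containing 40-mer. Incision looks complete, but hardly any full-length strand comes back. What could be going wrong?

My best bet is that the 5′-deoxyribose phosphate (dRP) is still attached. Endonuclease IV cuts on the 5′ side of the abasic site and leaves this group blocking ligation. Neither it nor UDG removes dRP, and your polymerase may not either.

These are the causes I'd consider, likeliest first:

1. The dRP remains. Add 10 to 50 nM human Pol β to remove it. Alternatively, use E. coli Pol I with all four dNTPs, so that its 5′ nuclease removes the residue in a short flap.

2. The ligase lacks its cofactor or is inactive. Bacterial LigA needs NAD⁺ (about 30 to 100 µM), whereas ATP-dependent ligases need 0.1 to 1 mM ATP. Test yours on a clean, 5′-phosphorylated nick in your repair buffer.

3. The gap isn't being filled. Supply the correct dNTP at 20 to 100 µM with 5 to 10 mM MgCl₂, and titrate the polymerase. LigD-type polymerases often prefer manganese and ribonucleotides.

4. The polymerase is displacing the downstream strand, leaving an unligatable flap. Use less enzyme and only the required nucleotide, or add a flap endonuclease.

To tell these apart, split one incised batch into your usual reaction, one with added Pol β, one with T4 ligase and ATP, and one with both. Supply only the required dNTP, incubate for 30 minutes at 37°C, and run a 15 to 20% urea gel.

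With a 5′ label, an unextended fragment means failed filling, while accumulation at +1 points to dRP or the ligase. Rescue of that band by Pol β implicates dRP, and rescue by T4 ligase alone suggests your ligase. A ladder in your original reaction indicates displacement. If even the combination fails, check annealing and remake the buffer and nucleotides.

Pol I with E. coli ligase and NAD⁺ is a good fallback. Include a no-ligase lane whenever all four dNTPs are present, because synthesis to the template end also gives a 40-mer.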